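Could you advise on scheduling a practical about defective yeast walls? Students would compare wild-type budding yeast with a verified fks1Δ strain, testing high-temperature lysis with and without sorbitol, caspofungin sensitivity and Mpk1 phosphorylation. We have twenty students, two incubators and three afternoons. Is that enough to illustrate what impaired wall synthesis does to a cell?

Yes. I did pause over the assays, because all three register wall stress, and tests with a common trigger can jointly support the wrong explanation. A mutant that can't export glycerol gives the same picture through excess turgor, despite an apparently fortified wall.

That mistake requires you to be inferring a gene's job from the phenotypes. Yours is FKS1, which encodes the main catalytic subunit of β-1,3-glucan synthase. Its role in building the wall rests on biochemistry, so the conventional reading is sound.

Spot the plates and freeze log-phase pellets on the first afternoon. Run and transfer the gel on the second. On the third, develop the blot, score the plates, and have students interpret the differences as consequences of impaired wall synthesis.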